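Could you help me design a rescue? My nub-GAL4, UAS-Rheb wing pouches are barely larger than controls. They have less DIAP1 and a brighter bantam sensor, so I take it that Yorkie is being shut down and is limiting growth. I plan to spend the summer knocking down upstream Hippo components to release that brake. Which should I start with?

Hold those crosses until you know that Yorkie is inhibited. High TOR can lower DIAP1 protein and bantam activity with no detectable change in Yorkie. Both protect against apoptosis, so their joint loss could reflect a death response. Hippo knockdown would enlarge discs anyway, appearing to confirm your model.

First, cross in fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter, with Yorkie knockdown to demonstrate a detectable decrease. Yorkie independence rests mostly on qualitative negative evidence, so quantify yours. Nuclear staining is no shortcut: under low TOR, it rises while output falls.

If the reporters drop, pursue Yorkie. If they disagree, measure enhancer occupancy by chromatin immunoprecipitation, using 150–200 discs per genotype and IgG, unrelated-locus and knockdown controls.

If they hold steady, aim your rescue at survival. Stain for active caspase, since death can conceal extra growth. Then restore DIAP1, bantam and both together, at levels that cause no overgrowth without Rheb. If death is the brake, expect substantial enlargement with either and up to roughly a doubling with both.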